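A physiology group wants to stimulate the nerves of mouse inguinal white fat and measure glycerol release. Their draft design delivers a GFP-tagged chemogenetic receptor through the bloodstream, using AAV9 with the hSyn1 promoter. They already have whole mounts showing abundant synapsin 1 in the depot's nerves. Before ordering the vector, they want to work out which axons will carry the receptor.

Those whole mounts report the endogenous gene, whereas the receptor depends on a promoter fragment. For any axon class,

fraction labelled = fraction transduced × fraction of those expressing detectably.

With systemic AAV9, EF1α labels both tyrosine hydroxylase-positive and CGRP-positive axons here, so delivery works. hSyn1 can miss both, implicating the second factor, and anti-GFP staining does not restore it. Therefore use EF1α, which gives less non-neuronal expression than CAG, and confine the receptor with a Cre-dependent construct and driver line. Evidence is limited and laboratories disagree, so first co-stain for the tag and both markers.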